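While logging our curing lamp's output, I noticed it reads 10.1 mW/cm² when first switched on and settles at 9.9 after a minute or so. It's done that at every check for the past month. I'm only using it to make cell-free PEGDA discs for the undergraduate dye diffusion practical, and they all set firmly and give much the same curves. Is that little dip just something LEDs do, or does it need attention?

Yes, that's normal, and it needs no attention. LEDs become slightly less efficient as they warm up, so the output dips and then levels off. A repeatable 2% change is too small to matter for your discs, as their firm set and consistent curves show. Keep curing as you are, and log the settled reading each time so your entries stay comparable.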